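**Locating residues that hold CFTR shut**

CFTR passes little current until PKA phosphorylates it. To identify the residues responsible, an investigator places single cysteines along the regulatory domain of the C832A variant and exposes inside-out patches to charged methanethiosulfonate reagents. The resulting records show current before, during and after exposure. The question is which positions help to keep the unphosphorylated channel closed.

Each record arises from the reagent acting on everything it can reach, and C832A still carries native cysteines. MTSET raises this parent's current two- to threefold, whether or not PKA has acted, and the rise before PKA persists after washing. A lasting tripling in a mutant is therefore no evidence that the new cysteine matters, or even that it was labeled.

Leave out MTSES. At 50 µM it inhibits the parent strongly and irreversibly, making normalization unreliable. Explore negative charge through separately validated aspartate or glutamate substitutions.

Take the parent through these steps first, followed by every mutant.

1. Record for at least three minutes in 1 mM ATP without PKA.
2. Apply 50 µM MTSET until the current levels off, and check whether more adds anything.
3. Wash with ATP still present.
4. Add 75 nM PKA and record the plateau.
5. Subtract leak, then calculate F = I(after MTSET)/I(ATP alone) and A = I(after MTSET)/I(after subsequent PKA).

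Accept a position only when its F significantly exceeds the parent's. Expect a responsive site to rise very roughly ten- to twentyfold, although this is not a cutoff. Report A as well, since small baselines make F noisy and general potentiation should largely cancel in A.

Next, apply MTSET after PKA in fresh patches. An excess over the parent that appears only before phosphorylation supports relief of inhibition, without excluding direct stimulation. Substitute alanine to test the native side chain, because an adduct may merely disturb its neighbors. Substitute lysine to mimic the adduct, remembering that activation need not be due to charge.

The evidence for these background effects is limited, their targets are unknown, and reports vary. Measure both on spare parent patches, and do not assume they apply to cysteine-free channels or extracellular application.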